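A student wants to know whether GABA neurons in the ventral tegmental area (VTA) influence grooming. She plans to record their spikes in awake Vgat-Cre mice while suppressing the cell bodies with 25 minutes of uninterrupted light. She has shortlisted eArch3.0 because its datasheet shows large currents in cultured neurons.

**Which opsin should she order?**

She should order eNpHR3.0. With about 10 mW of 532 or 561 nm light, it can suppress these neurons for half an hour, whereas eArch3.0 can weaken within a minute.

**Why is the datasheet insufficient?**

Currents in culture do not establish how an intact circuit responds to prolonged pumping. Unchanged grooming might simply mean that firing had recovered.

**How can she verify her choice?**

Evidence is limited and labs disagree, so she should track 100 × light-on/light-off firing throughout 25 minutes, in matched behavioral states. Values climbing toward 100% reveal escape.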